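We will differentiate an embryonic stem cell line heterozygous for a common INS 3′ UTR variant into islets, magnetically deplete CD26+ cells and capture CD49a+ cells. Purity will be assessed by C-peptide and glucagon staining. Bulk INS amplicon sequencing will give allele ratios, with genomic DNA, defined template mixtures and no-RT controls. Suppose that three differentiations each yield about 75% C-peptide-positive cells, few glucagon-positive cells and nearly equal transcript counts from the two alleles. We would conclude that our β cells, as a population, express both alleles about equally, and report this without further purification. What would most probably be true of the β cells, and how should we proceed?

A bulk allele ratio weights each cell by the amount of INS RNA it contains, so the first consideration is whether the remaining quarter of cells could conceal an imbalance in the β cells. Those cells may include enterochromaffin-like cells, progenitors and other endocrine types. Being C-peptide-negative, they should contain very little INS message, whereas it is among the most abundant transcripts in β cells. To cancel a real imbalance, they would need both substantial expression and a bias toward the opposite allele, which is implausible.

Polyhormonal cells are a more credible source, since they transcribe INS and would count as C-peptide-positive. However, CD26 depletion targets the α-like population, and the scarcity of glucagon staining shows that few remain. Some cells coexpressing somatostatin could escape that check, but they are unlikely to supply enough transcript to move the ratio much.

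The assay could also create a false equality. Contaminating genomic DNA would pull the ratio toward one to one, but the no-RT controls address this. Genomic DNA and defined mixtures test for allele-biased amplification and show whether a true imbalance would be recovered. Agreement across three differentiations makes a batch accident unlikely.

A 3′ UTR variant might alter RNA stability under stress, and individual cells might favor one allele or the other. Neither possibility contradicts a claim about the population under the culture conditions used.

The β cells most probably do contain about equal amounts of transcript from the two alleles. Report the result without further purification, describing it as steady-state abundance in this line's β cell population under these conditions.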